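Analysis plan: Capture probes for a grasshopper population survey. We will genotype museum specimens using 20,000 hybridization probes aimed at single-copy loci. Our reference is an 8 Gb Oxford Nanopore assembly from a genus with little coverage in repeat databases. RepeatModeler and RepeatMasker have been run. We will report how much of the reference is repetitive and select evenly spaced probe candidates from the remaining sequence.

Before selecting probes, we will search for long tandem arrays, which both programs can miss and which would otherwise pass as unique sequence. We will hardmask interspersed repeats in a duplicate reference, run standalone Tandem Repeats Finder on it, and combine its hits with all RepeatMasker intervals, counting each base once. Combined length divided by assembly length will be our repeat fraction. The same intervals will be softmasked in the original and excluded from probe selection. Transposon class shares will be labeled pipeline-dependent, even if another pipeline reproduces the interspersed total.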